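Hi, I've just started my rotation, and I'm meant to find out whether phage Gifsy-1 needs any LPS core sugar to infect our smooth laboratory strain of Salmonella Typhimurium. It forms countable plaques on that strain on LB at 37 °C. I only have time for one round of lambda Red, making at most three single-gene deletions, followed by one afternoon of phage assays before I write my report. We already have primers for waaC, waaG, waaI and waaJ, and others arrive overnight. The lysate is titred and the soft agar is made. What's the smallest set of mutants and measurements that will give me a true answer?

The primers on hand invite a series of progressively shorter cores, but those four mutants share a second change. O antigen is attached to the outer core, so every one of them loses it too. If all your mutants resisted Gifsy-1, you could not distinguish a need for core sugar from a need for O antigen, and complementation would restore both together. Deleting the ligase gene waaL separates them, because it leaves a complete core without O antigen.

The strain you were asked about is smooth, however, and a waaL mutant is as rough as the other four. Would plaques on any of them describe infection of the parent? O antigen screens outer membrane proteins, so stripping it could offer the phage a receptor it normally cannot reach. Every mutant might then plaque even though smooth cells require a core sugar, and waaL would not expose the mistake.

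The informative deletion therefore lies off the main chain. Removing waaB takes away a branch galactose while leaving O antigen attached. Reasoning gets as far as that design, without predicting its result. That Gifsy-1 tends to need this galactose on smooth cells, yet manages with OmpC on rough ones, is a finding, so far only lightly tested, that only experiment could supply. A dilution series on mutant and parent will show whether your strain needs it.

Get waaB primers overnight and measure plating efficiency on ΔwaaB against the smooth parent, confirming on a gel that the mutant keeps its O antigen. A collapse in plaquing indicates that infection needs a core sugar. Unchanged counts would leave the other sugars unresolved.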